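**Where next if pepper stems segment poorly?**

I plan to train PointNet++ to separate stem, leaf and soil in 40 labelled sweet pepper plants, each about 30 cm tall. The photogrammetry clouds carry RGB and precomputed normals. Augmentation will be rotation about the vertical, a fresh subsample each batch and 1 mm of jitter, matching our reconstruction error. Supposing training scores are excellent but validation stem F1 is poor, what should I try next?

**Best answer**

One of your settings takes its size from the accuracy of an instrument, although its job is to make a small training set harder to learn by heart. A flexible model that keeps meeting almost identical examples can succeed by remembering them. A disturbance probably discourages this only when it makes the remembered detail unreliable, which may take far more than any real measurement error.

Your 1 mm is about 0.3% of plant height, so it hardly alters the layout of those 40 plants. The network may have little reason to use colour and normals, and you could end up blaming the architecture for a weak augmentation.

I would try jitter far beyond anything realistic. In young tomato, noise at your level does almost nothing, whereas 4-11% of plant height can add about 15 points of stem F1 despite wrecking organ shapes. The evidence is thin, and that gain is relative to no augmentation and may shrink on top of your rotation and fresh subsampling, so for pepper this is a suspicion to test.

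Scale each plant to unit height and keep the normals from the clean cloud. At every training load, add Gaussian noise to the coordinates alone, with clipping disabled. Compare σ = 0, 0.02, 0.04, 0.08 and 0.12, averaging stem F1 on unjittered validation plants over several seeds. If pepper behaves like tomato, the score should rise and then level off. Choose a value on that plateau, however bad the clouds look, and confirm it on untouched plants.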